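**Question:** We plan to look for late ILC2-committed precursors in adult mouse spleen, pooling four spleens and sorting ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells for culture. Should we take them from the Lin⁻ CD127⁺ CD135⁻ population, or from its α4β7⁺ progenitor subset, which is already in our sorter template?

**Best answer:** The second route makes a late stage qualify on a trait of earlier ones. Any real case lacking the expected trait then disappears unexamined. Trimming an immunoblot to claudin-23's predicted size does this: the native protein can run much higher, probably as an assembly, and so looks absent.

Your template could likewise make the spleen look empty. In marrow, α4β7 falls as IL17RB appears, whereas IL18Rα is lost only after ST2 comes on. For spleen, that is a suspicion to test.

Take the first route, sorting Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. Record α4β7 and backgate to see how many the template would exclude. Then culture them for five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml). If they match their marrow counterparts, most progeny should be CD25⁺ ICOS-high.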